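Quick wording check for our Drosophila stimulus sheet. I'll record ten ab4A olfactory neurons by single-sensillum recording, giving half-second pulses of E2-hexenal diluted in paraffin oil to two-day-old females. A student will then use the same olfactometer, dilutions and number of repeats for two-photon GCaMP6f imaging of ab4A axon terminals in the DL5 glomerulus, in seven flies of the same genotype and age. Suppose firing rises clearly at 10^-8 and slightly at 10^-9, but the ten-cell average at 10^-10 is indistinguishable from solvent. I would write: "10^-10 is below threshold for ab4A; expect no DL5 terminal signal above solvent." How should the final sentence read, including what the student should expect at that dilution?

The proposed sentence turns a failure to detect a response in ten neurons into a threshold for the whole class, then transfers it to another measurement. With a clear response at 10^-8 and a slight one at 10^-9, the response at 10^-10 could plausibly be small but nonzero. An increase of one spike per second adds only half a spike per pulse, easily lost in spontaneous firing and solvent variation across ten cells.

The imaging samples a different number of neurons. DL5 collects the terminals of all ab4A cells, a few tens per antenna, with input from both antennae. Each fly therefore supplies a pooled signal from several dozen axons, and seven flies represent a few hundred neurons. With equal repeats and independent spiking noise, that would improve sensitivity roughly four- to sixfold over ten single cells. This advantage requires no synaptic amplification.

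Several factors could reduce it. GCaMP6f may report small rate changes poorly against tonic activity, movement and photon noise add variance, and fluctuations in odour delivery are shared across neurons. Presynaptic inhibition also acts on these terminals, although such weak stimulation should recruit little extra. These limits make detection uncertain without justifying a prediction of no signal. Matching the olfactometer, dilutions, genotype and age removes the obvious stimulus and animal differences, but leaves the sampling difference intact.

The sentence should read: "At 10^-10, firing was not distinguishable from solvent in ten ab4A neurons; DL5 imaging pools many more neurons and may show a small response above solvent, so this dilution should not be treated as a negative control." Any response is very likely to be weaker than at 10^-9, but whether it will be detectable is uncertain.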